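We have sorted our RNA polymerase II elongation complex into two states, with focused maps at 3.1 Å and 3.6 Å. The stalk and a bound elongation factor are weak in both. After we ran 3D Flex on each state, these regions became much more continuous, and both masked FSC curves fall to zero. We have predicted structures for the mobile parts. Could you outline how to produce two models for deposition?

Assess each state separately, because one may be overfitted while the other is fine. The flexible half-maps depend on the same deformation model and may share noise. If it is mostly in the solvent, your masked curves will miss it, and noise substitution only corrects for effects of the mask.

For every reconstruction, compute FSC from unfiltered half-maps, once unmasked and once with a common tight mask. Follow the unmasked curves to Nyquist, and mark the start of any plateau, bump or rise missing from the focused control.

For an affected state, use the flexible map only for the stalk and factor, provided their local resolution is clearly coarser than that mark. Low-pass filter to that local resolution or slightly coarser, and fit your predictions with distance restraints, leaving side chains uninterpreted. Refine the assembled model against the focused map with reference restraints, and calculate model-map FSC there.

For a state with a clean curve and better density, refine against the flexible map to its local resolution, though passing this check does not prove it unbiased. Report the curves and which map supported each region.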